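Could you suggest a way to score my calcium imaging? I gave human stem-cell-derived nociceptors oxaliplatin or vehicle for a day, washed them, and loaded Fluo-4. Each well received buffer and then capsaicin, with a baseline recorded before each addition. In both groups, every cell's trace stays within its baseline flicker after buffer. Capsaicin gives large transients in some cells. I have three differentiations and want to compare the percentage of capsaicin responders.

The ordinary buffer-based threshold will serve you well. It goes wrong when a pretreatment makes neurons fire in response to pipetting, because those real signals inflate the threshold and hide agonist responders. In that case, you would cap it at a fixed noise boundary and count buffer responders separately. Your cells stay within baseline flicker after buffer, including those given oxaliplatin, so your control measures noise as intended.

1. For each cell and addition, subtract the immediately preceding baseline from the smoothed peak to get ΔF.
2. Set each well's threshold to the mean of its buffer ΔF values plus three standard deviations.
3. Count the cells whose capsaicin ΔF exceeds that threshold, and express them as a percentage of the cells analyzed in the well.
4. Compare oxaliplatin with vehicle, accounting for which differentiation each well came from, since cells sharing a well are not independent replicates.

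Show a few buffer and capsaicin traces from each group beside the percentages, so readers can see what counted as a response.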